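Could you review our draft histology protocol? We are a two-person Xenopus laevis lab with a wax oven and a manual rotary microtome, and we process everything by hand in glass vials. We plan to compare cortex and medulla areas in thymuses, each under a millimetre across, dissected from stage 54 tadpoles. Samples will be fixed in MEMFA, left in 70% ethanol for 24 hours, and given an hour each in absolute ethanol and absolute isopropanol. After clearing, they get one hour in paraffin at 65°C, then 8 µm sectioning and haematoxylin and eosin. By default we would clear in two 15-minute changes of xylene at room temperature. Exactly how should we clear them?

Clearing has to replace the alcohol throughout each thymus without making it too brittle to section, so the starting point is the distance the solvent must travel. For an organ under a millimetre across, this is at most 0.5 mm. Taking a diffusion coefficient in fixed tissue of roughly 0.0001 to 0.0005 mm² per second, the characteristic exchange time for a sphere is about one to four minutes. Two 15-minute changes cover that several times over, so incomplete clearing is unlikely.

Residual water could cloud the xylene and obstruct the wax. However, each thymus occupies about half a microlitre or less, and it spends an hour in each of two absolute alcohols at thousands of times its own volume. Little water will remain after ordinary draining. Similarly, the xylene carried within the tissue is negligible beside a few millilitres of paraffin, and an hour is adequate for infiltration at this size, even allowing for the slower movement of wax.

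Hardening is the opposite concern, but it mainly follows hours in xylene or prolonged heating. Thirty minutes at room temperature and one hour at 65°C are modest exposures. Some shrinkage accompanies any paraffin method, and identically processed specimens should remain comparable in cortex and medulla area. Isopropanol does allow direct transfer to hot wax, but nothing here requires that change, and xylene mixes with paraffin more readily.

Finally, a tiny cleared organ can be lost during pipetting. The tadpole thymus normally carries dark melanophores that help to locate it, and hand processing in glass allows it to be kept in view while solutions are changed.

None of these risks justifies altering the draft. The thymuses should be cleared as planned, in two 15-minute changes of a few millilitres of xylene at room temperature in the fume hood, and then transferred directly to paraffin.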